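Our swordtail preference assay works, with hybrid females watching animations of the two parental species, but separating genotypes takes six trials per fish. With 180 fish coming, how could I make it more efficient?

I'd run four to six visually isolated tanks in parallel, with automated playback and overhead tracking. Let the next females acclimate in spare tanks, since settling often takes longer than testing.

Then use your existing data to see whether the first two or three minutes of each trial, or just four trials, separate genotypes nearly as well. Keep trials in pairs with sides swapped, because side bias adds considerable noise, and run each pair in one session.

If the aim is mapping or comparing genotype means, two to four trials on all 180 may be enough, analysed with female identity as a random effect. Keep six if you need reliable individual scores. Pilot the shorter protocol on both parental species first, and tag or house females individually.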